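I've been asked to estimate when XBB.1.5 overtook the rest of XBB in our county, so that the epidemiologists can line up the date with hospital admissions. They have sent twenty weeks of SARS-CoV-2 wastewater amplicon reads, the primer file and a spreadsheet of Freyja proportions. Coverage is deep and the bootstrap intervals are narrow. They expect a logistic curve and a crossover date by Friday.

My date depends entirely on the parent-child split. Those proportions assume one barcode per lineage, yet real genomes carry additional mutations, some shared with relatives. That can push abundance either way and move the crossover, and neither depth nor narrow intervals would warn me.

I'll redo the proportions first. I'll run WEPP to select haplotypes from the full mutation-annotated tree for those months and fit their abundances, then sum them into XBB.1.5 with its descendants and all remaining XBB. Provided no indistinguishable haplotypes straddle the groups, I can then fit the curve.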